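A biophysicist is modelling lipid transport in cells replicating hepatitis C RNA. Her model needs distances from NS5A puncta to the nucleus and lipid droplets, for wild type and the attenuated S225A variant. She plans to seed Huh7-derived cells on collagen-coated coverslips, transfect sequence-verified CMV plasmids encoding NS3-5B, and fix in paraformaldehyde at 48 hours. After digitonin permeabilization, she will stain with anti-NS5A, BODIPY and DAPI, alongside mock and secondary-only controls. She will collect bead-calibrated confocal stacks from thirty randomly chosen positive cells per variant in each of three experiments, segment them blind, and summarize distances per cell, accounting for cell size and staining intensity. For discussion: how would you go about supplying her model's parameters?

The imaging should give her usable distances. Paraformaldehyde followed by digitonin generally preserves lipid droplets while exposing NS5A on the cytosolic face of membranes. Confocal resolution will blur direct contacts, but calibrated stacks are adequate for micrometre-scale transport distances. Her per-cell summaries also account for cell size and staining intensity.

The larger concern is which cells those distances describe. Her model concerns cells replicating viral RNA, whereas a CMV plasmid encoding only NS3-5B supplies the proteins without the viral RNA ends needed for replication. These proteins can remodel membranes and form NS5A puncta on their own, so the images could look convincing without containing any working replication sites. With a replicon, protein abundance is coupled to RNA amplification, and puncta arise through repeated rounds of RNA synthesis, translation and membrane remodelling. Their positions need not match those produced by continuous plasmid expression.

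This matters especially for S225A. Plasmid expression is useful for asking whether the mutation alters localization independently of its replication defect. However, it could mask a difference that emerges during replication, or produce one that depends on overexpression, although labs' results differ on whether plasmids reproduce the mislocalization seen during replication. Adjusting for intensity cannot recover a process that is absent, and she needs absolute distances, so even the correct direction of difference would not be enough.

I would make one change: obtain the parameters from cells electroporated with matched wild-type and S225A subgenomic replicon RNAs, keeping her imaging and analysis. An efficient backbone such as JFH-1 should keep the attenuated variant detectable without selection for adaptive mutations. As a precaution, I would include a polymerase-dead replicon to confirm that the signal at 48 hours reflects replication rather than translation of input RNA. I am confident that the plasmids as described would not support replication, and although I cannot say how far the distances would shift, the risk justifies switching.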